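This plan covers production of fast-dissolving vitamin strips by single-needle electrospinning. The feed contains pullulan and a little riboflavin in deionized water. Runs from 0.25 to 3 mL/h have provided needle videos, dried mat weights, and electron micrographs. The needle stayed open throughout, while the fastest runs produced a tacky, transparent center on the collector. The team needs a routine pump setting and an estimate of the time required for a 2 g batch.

The first decision is whether the tested range is wide enough. A screen can end too early when poor spinning comes from a volatile solvent drying at the needle. Ethyl cellulose in aqueous ethanol appears to behave that way, and it can regain a stable jet at 100 mL/h or more, perhaps helped by precipitation as the ethanol leaves. Here the polymer is dissolved in water alone and hardens only as that water evaporates. An open needle with a tacky deposit indicates a real drying limit, so no faster runs are planned.

Each run will be classed as acceptable if its video shows continuous jetting and its micrographs show individual fibers without beads, at both the center and the edge. Weight alone will not qualify a run, because dried film also adds mass.

The highest acceptable feed will become the routine setting once it has been reproduced at normal room humidity. Its production rate will be calculated as dry mat mass divided by spinning time. Batch duration will be 2 g divided by that rate, plus time for syringe changes.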